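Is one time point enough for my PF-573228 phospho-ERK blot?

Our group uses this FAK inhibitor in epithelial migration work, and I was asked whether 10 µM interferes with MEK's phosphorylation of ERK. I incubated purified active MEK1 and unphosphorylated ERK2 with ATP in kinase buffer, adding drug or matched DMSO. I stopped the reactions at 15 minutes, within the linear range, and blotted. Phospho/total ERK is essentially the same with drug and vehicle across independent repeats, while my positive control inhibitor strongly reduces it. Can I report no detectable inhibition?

**Best answer**

Yes, your single time point answers that question.

Extra sampling matters when this drug goes onto living cells. In Caco-2 cultures, it can drive phospho-ERK above control within an hour and hold it there for a day, although FAK phosphorylation and migration both drop. Other labs see decreases or no change in other systems, so anyone working in cells should check the direction early and late and confirm FAK inhibition with pY397.

Your tubes contain purified MEK1 and ERK2. There is no FAK, serum input, phosphatase or gene expression, and so no cellular network that could readjust ERK phosphorylation. A 24-hour sample would mostly tell you about substrate exhaustion and enzyme stability, and a pY397 blot would have nothing to detect.

Go ahead with the ordinary analysis:

1. Quantify unsaturated bands and subtract local background, so that signal tracks the amount of product.
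2. Calculate phospho-ERK divided by total ERK for each reaction to correct for loading.
3. Divide each drug ratio by the DMSO ratio from the same run. A value near one means that the reaction proceeded normally.
4. Summarize the independent repeats with a confidence interval. Its lower limit shows how much inhibition your data could still conceal.
5. Show the positive control alongside, since it establishes that the assay can detect inhibition.
6. State the enzyme, substrate, ATP and DMSO concentrations and the incubation time. ATP matters especially, because a high concentration can mask a competitive inhibitor.

Provided the interval excludes an effect you would care about, write that 10 µM PF-573228 did not detectably inhibit phosphorylation of ERK2 by MEK1 under these conditions. Keep the claim to that reaction, and you need no further time points.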